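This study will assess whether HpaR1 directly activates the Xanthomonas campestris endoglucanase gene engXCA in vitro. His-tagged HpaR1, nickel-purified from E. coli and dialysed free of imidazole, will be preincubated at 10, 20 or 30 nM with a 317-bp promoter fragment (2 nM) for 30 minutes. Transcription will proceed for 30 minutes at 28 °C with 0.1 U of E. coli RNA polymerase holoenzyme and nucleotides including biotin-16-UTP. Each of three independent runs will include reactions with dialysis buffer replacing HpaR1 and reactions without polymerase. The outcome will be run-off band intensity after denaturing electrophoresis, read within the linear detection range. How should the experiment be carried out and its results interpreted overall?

I'll follow the signal from template to band. Polymerase can start at the promoter or at fragment ends, so I need the run-off length predicted from the engXCA start site, distinct from an end-to-end product of about 317 nucleotides. Transcripts of one length carry the same average amount of biotin and should transfer to a membrane equally, so their intensity should track RNA yield. The reactions without polymerase will expose any labelled product made by the HpaR1 preparation alone.

Could the preparation raise yield from any template by protecting the polymerase? At 30 nM, a small regulator contributes roughly 0.5 µg/mL of protein, far below the roughly 100 µg/mL commonly used as a carrier. A substantial stabilising effect seems unlikely, especially with BSA in every tube, and the dialysis buffer control covers salts and glycerol.

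I also wonder about E. coli CRP, which can accompany nickel-purified proteins and resembles Clp, an activator of engXCA. However, 1% contamination would supply only about 0.3 nM against 2 nM template, and there is no added cAMP to activate it, so I would dismiss that.

I would run the experiment as planned, keeping dialysis buffer volume constant and including nuclease-free BSA throughout. After electrophoresis beside RNA markers, I would transfer to nylon, detect with streptavidin and normalise the correct band to each run's buffer control. An unrelated promoter is a useful addition for claiming promoter specificity. A reproducible, dose-dependent increase, with no band in the absence of polymerase, would support direct activation of engXCA by HpaR1 in vitro with E. coli holoenzyme. A flat result would not exclude activation in Xanthomonas, where the native polymerase or another factor may be required.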